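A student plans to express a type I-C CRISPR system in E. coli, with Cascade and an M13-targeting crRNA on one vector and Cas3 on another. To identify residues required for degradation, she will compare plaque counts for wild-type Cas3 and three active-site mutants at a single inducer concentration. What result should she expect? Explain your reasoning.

Model answer: The design removes one activity but observes only overall protection. If a remaining activity also protects, the missing one will be undervalued. Likewise, deleting an important methyl group from DNA can leave a protein's affinity almost intact, probably because the complex compensates elsewhere.

Here Cascade still binds in every mutant. If binding stops M13, all four strains will resist, and essential residues will appear unnecessary. If it does not, inactivating Cas3 should restore plaques.

In type I-F1, Cascade alone can suppress M13, so equal protection among Cas2/3 mutants is no evidence of activity. Type I-C may differ, and she should find out by omitting Cas3. If protection vanishes, plaques are a valid test. Otherwise she should transform with multicopy target and non-target plasmids, calculating non-target divided by target colonies per microgram in at least three independent experiments. Because Cascade can also impede plasmids partly, she should confirm that wild type clearly outperforms Cascade alone, and attribute only the excess to Cas3.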